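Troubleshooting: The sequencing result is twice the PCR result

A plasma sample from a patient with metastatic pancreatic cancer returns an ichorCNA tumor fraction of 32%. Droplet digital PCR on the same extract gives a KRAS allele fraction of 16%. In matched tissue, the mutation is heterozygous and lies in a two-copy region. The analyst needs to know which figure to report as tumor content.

Report about 32%. With one mutant copy out of two, tumor fraction is twice the allele fraction, so the assays agree.

Extra work is needed when ddPCR finds little or nothing. A single locus can then miss real tumor DNA, while ichorCNA may level off around 5% or read zero, so its floor must be measured with held-out healthy and low-burden samples. This specimen has abundant mutant DNA and lies far above any such floor. Release the result normally, listing the 16% allele fraction as supporting evidence.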